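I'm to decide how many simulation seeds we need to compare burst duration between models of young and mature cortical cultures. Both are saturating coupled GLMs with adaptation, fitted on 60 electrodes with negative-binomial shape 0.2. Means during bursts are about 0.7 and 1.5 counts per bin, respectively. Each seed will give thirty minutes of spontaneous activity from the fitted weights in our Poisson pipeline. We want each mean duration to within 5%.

Before counting seeds, I notice that we'd be timing episodes of self-sustained activity under different noise from that used in fitting. When feedback is already at full strength, a lucky excess barely helps it, but an unlucky drought can finish it. Episode length may then be set by the frequency of droughts, and replication can't average away a change in that frequency.

Our droughts are runs of empty bins. Within bursts, the fitted variances are 4.5 and 8.5 times the Poisson values, so the pipeline would remove many zeros from both models. I expect both durations to come out long, and not necessarily by the same amount. With enough seeds, I could report a very precise age difference that was partly made by the sampler.

The point to plan around is that overdispersion probably ends these bursts more than it starts them. Poisson draws with our existing weights should still deliver abundant bursts, so a healthy event count won't reassure me about their length. Refitting under Poisson would probably leave too few to measure.

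First I'll change the draw to Poisson(gλ), with λ the predicted mean and g sampled from Gamma(shape 0.2, scale 5) independently per electrode and bin. Then I'll run ten pilot seeds per model and check durations and intervals against the recordings. If they agree, I'll take the between-seed coefficient of variation of mean duration, CV, and use roughly (2 × CV/0.05)² seeds for 95% confidence.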